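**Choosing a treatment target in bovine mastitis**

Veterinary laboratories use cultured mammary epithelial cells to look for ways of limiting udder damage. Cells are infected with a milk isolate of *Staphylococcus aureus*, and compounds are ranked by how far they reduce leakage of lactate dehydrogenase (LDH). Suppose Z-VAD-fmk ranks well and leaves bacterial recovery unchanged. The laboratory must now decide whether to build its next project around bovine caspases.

A compound can act on a bacterium without reducing its numbers. Z-VAD-fmk inhibits staphopain A, an *S. aureus* protease that drives apoptosis-like epithelial death but is dispensable for entry and early multiplication. Treating this hit as proof of a host target could send the project after the wrong organism's enzyme.

The inhibition is known from purified protein, so its importance in udder cells needs checking. First establish whether the isolate secretes staphopain A. Then titrate the compound against the enzyme with a fluorogenic substrate, covering the screening concentration and including vehicle, enzyme-free and E-64 controls.

The most informative infection experiment uses matched wild-type, protease-deficient and complemented bacteria. Correct each LDH value for its uninfected control, divide treated by vehicle, and subtract the ratio from one. Allow the slower mutant time to cause measurable damage. Benefit that survives loss of the protease points to another target, whereas benefit that disappears fits either direct inhibition or downstream caspases.

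Commit to bovine caspases only if knocking them out also protects. Rescue by E-64d cannot settle the matter, because its active form also inhibits staphopain.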